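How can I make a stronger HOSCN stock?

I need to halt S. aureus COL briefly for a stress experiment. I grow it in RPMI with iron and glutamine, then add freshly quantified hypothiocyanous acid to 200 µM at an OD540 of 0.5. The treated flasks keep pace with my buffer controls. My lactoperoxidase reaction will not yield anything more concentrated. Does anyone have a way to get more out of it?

Best answer: Try LB with the stock you already have. Although rich broth sounds likelier to quench HOSCN, COL is more sensitive in it. Expect about an hour's delay at 135 µM and two at 250 µM, followed by recovery. In your RPMI, even 250 µM does little.

Give both media your highest dose from one batch, at matching cell densities, with buffer controls. If only LB stalls, switch and titrate downward. If neither stalls, recheck the stock. The cause is unknown, and other strains need their own check.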